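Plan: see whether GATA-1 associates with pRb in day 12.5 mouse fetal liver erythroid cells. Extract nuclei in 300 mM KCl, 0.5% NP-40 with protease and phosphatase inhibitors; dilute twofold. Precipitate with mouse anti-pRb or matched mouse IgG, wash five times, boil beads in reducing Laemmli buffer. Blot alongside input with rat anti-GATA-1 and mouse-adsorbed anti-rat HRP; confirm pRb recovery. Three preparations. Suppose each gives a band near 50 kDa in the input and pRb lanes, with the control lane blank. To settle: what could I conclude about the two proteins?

I could conclude that GATA-1 associates with pRb in nuclear extracts of day 12.5 fetal liver erythroid cells. At least some of each protein would be in a shared complex, although the contact need not be direct.

The band is the right size for GATA-1, lines up with the band in the input, and comes down with anti-pRb in all three preparations. Confirming pRb recovery shows that the precipitation worked. The blank IgG lane argues against GATA-1 simply sticking to beads or immunoglobulin.

A band near 50 kDa does bring antibody heavy chain to mind, since boiling in reducing buffer releases plenty of it at that size. To see it, though, my detection reagents would have to recognise mouse IgG. The blotting antibody is from rat, and the secondary has been adsorbed against mouse immunoglobulin to remove that cross-reaction. If enough reactivity remained to give a band, the matched mouse IgG would put a comparable load of heavy chain in the control lane, and it would show there too. That lane is blank, so heavy chain is not a credible explanation, and I can read the band as GATA-1.

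The conditions suit the question. Extraction in 300 mM KCl releases many nuclear proteins, and twofold dilution brings the mixture to about 150 mM KCl and 0.25% NP-40, mild enough to preserve many complexes. Both proteins are at their natural levels, so the association is not a product of overexpression, and it is stable enough to survive five washes.

Co-precipitation does not distinguish direct binding from association through a shared partner, or say what the complex does. Those are separate questions. For this experiment, I would write that endogenous GATA-1 specifically and reproducibly co-immunoprecipitates with pRb from fetal liver erythroid nuclear extracts.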